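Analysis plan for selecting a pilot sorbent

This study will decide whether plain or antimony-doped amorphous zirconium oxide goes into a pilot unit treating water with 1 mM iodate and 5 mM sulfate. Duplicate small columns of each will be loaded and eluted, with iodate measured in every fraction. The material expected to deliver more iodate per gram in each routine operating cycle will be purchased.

All ranking data will come from the pilot water. Pure 10 mM iodate is excluded because it exaggerates capacity and leaves a 10–20% residue usually absent with dilute, sulfate-bearing feed. Columns will undergo four cycles of saturation, water rinsing, stripping with 0.1 M NaOH and regeneration with 0.1 M HCl. We will calculate bound iodate by subtracting effluent and rinse from input, and recovery as stripped over bound. Cycle one will be analyzed separately, since fresh doped oxide can underperform despite sulfate. We will select the material releasing more iodate per gram across cycles two to four.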